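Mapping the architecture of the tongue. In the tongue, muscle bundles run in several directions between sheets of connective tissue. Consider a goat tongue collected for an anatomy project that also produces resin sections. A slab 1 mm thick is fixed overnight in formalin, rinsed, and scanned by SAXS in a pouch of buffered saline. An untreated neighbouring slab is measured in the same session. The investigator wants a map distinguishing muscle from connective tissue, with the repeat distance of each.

Fitting windows should follow the full history of the scanned piece. When fixed muscle is embedded in Technovit 9100, its collagen reflections can be lost while its myofibril reflections persist at about 1.4 times their native q. Neither the strength of collagen nor the effect of ethanol alone would predict this. The tongue slab, however, went from formalin to saline with no dehydration or embedding. Both sets of reflections should be near native, and the ordinary procedure applies.

1. Read reference positions from the untreated slab. Expect the muscle (1,0) and (1,1) peaks near 0.17 and 0.30 nm⁻¹, remembering that even untreated tissue sometimes lacks them.
2. Establish the local fibre direction. For bundles lying in the plane of the slab, extract equatorial sectors across the fibres and meridional sectors along them.
3. Sum the equatorial profiles over a clearly muscular region and refine the reference positions without rescaling them.
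4. Fit two Gaussians plus background at each pixel, allowing position and width to vary. Convert the centres to spacings with d = 2π/q.
5. Confirm that the second centre is about √3 times the first and that the scattering is perpendicular to the fibres.
6. Sum the meridional profiles over connective tissue and locate the collagen orders at q = 2πn/D, with D near 64–67 nm. Fit the fifth and sixth at each pixel, since the third can overlap the muscle signal, and solve for D.
7. Compare the sixth-to-fifth intensity ratio with that of the untreated slab. A rise would suggest drying, for example from a leaking pouch.
8. Build the tissue map from the fitted muscle and collagen intensities, and report the spacings as those of wet, formalin-fixed tissue.

The guide values rest on limited bovine material, so the untreated goat slab is the better check on where the peaks belong.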